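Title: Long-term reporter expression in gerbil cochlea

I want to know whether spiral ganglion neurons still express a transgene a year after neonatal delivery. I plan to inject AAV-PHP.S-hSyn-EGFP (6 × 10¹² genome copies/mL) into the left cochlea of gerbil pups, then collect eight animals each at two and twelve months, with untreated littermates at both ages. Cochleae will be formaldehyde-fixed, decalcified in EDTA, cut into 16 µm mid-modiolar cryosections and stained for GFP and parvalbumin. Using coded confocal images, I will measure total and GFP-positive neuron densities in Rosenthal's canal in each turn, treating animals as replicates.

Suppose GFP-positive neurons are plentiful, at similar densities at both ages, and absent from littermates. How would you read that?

Green signal in a year-old cochlea makes me think first of lipofuscin, which accumulates in aging neurons and fluoresces broadly. However, untreated littermates of the same age undergo the same fixation, decalcification and staining. Their lack of positive neurons argues strongly against both autofluorescence and nonspecific antibody binding.

Could the signal be protein left over from early expression? GFP is stable, but it turns over in roughly days, so it should not last a year without fresh synthesis. AAV genomes are mostly episomal and become diluted in dividing tissue, which matters for many neonatal injections. Spiral ganglion neurons have already stopped dividing by birth, so that concern does not apply. I also wonder about using a capsid selected in mice and a human promoter in gerbils, but plentiful labeled neurons would themselves show that both work well enough.

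Counting deserves a little thought, because density can shift with canal size or neuronal loss. The gerbil cochlea is essentially mature by two months, and measuring total neuron density in each turn would reveal substantial loss or a changing labeled fraction. Profiles in 16 µm sections can overcount cells, but that bias should be similar at both ages unless soma size changes markedly. Vector can also spread to the opposite ear in pups, which is harmless to this comparison because the controls are separate animals.

I would read the result as good evidence that spiral ganglion neurons still express the transgene about a year after neonatal delivery, with no evident decline in the density of expressing cells between two and twelve months. That conclusion concerns detectable expression, rather than the amount of protein per cell. I am fairly confident that the risk of an artifact is low, and I would go ahead as planned.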